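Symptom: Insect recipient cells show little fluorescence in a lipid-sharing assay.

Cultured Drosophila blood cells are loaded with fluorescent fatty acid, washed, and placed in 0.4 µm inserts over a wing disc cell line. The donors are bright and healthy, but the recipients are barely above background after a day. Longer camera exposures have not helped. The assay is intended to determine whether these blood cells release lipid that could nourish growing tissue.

Possible cause: The lipid may be released in packages that cannot cross the insert. Small protein carriers and exosomes fit through 0.4 µm pores, while lipid droplets and microvesicles approaching 1 µm may stay behind. Weak signal therefore does not show that the donors supply little.

Remedy: Run unfiltered conditioned medium beside the inserts. Treat these settings as starting points for insect cultures.

1. Let labeled, washed donors condition dye-free medium for about 24 hours. Reserve their final wash.
2. Pellet the cells at 300 × g for five minutes. Recover the liquid together with any floating lipid layer, and examine it for remaining donors.
3. Protect the large particles by avoiding freezing, faster centrifugation, and 0.22 or 0.45 µm filters. Otherwise, this arm can fail for the same reason as the insert.
4. Pass a separate aliquot through a 0.4 µm filter. This tests filtration without changing the batch or timing.
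5. In a 24-well plate, add about 500 µL per well of unfiltered medium, filtered medium, or final wash. Set up inserts with an equivalent donor-to-recipient ratio.
6. Acquire confocal stacks at 6 and 24 hours, continuing if internal signal is still developing.
7. Using background-subtracted intensities, estimate the filtration loss as 1 − (filtered signal / unfiltered signal). Check adsorption by filtering albumin-bound probe on its own.

Interpretation: Provided the wash is negative, uptake from unfiltered medium shows that donors release usable lipid without contact. Uptake across inserts as well means that some carriers are small. Uptake from unfiltered medium alone makes large carriers plausible. If neither route works, try direct co-culture before proposing a need for contact.

Limits: Support for this explanation is narrow and qualitative, and it may not extend to flies. Isolate and image the released particles before assigning a mechanism.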